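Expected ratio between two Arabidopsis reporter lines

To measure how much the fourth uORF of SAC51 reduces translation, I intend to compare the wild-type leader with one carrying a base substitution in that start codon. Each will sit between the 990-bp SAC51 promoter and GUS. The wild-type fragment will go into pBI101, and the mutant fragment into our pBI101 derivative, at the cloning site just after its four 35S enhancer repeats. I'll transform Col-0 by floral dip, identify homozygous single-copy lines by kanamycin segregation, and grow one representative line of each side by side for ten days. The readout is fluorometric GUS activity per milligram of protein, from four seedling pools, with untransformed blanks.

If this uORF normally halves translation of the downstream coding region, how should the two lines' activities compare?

Your signal passes from transgene to mRNA to GUS protein, so activity reports translation only if transcript levels match or are measured. The first step already differs, because only the mutant has four 35S enhancers beside its promoter. These can raise transcription severalfold or more and extend expression into additional tissues. Even a twofold boost would equal the whole effect you are seeking.

Each line also has its own insertion site, which can shift expression severalfold, and four pools from one line cannot average that out. Once made, the wild-type transcript may be lost faster through uORF-triggered nonsense-mediated decay, widening the gap further. After translation, both lines contain the same enzyme, so turnover, extraction losses and assay response should cancel. Neither blanks nor protein normalisation corrects the earlier differences.

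Translation alone would make the mutant twice as active, but I would expect well above twofold, mainly because of the enhancers. The ratio will be roughly two times the mutant-to-wild-type mRNA ratio, so fivefold more transcript, for example, would give tenfold more activity. Put both fragments into the same enhancer-free pBI101, compare several independent lines of each, and divide GUS activity by GUS mRNA measured in the same pools. That normalised ratio should be about two.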